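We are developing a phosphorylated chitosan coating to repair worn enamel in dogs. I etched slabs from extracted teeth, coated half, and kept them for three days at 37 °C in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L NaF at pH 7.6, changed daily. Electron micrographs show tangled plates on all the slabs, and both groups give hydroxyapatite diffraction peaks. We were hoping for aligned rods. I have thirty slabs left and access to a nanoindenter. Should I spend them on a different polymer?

Spend them on the same polymer in artificial saliva for six days. Your buffer is strongly supersaturated, so mineral probably forms spontaneously and piles up on any surface. That can hide a capable template, even with trace fluoride and daily changes.

1. Record the artificial saliva's composition, and keep your present buffer only as a comparison arm.

2. Hold each medium without enamel at 37 °C for 24 hours. Look for sediment and follow extinction at 405 nm, reading often in the first hour. A rise suggests precipitation, and a later fall can mean crystallization. If your intended test medium precipitates, reduce calcium, phosphate or pH and check again. Halving the concentrations may not be enough.

3. Pilot with uncoated slabs and slabs coated with unmodified chitosan. Favor a medium in which both gain little mineral.

4. Incubate these controls alongside your coated slabs, replacing the medium daily. Sample at about three and six days, since surface repair takes days even when reactions in solution finish within an hour.

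5. Examine cross-sections for aligned crystals continuous with the enamel. Your diffraction peaks cannot settle this, because tangled hydroxyapatite produces them too.

6. Indent sound, etched and treated enamel, and calculate hardness recovery as (treated − etched)/(sound − etched). An effective coating should restore most of the loss while the controls stay soft.

If only the coated slabs develop a thin ordered layer, incubate longer. If everything is tangled again, revisit the medium. Changing polymers becomes reasonable once the controls stay nearly bare and your coating does no better.

This approach rests on limited laboratory evidence with one peptide family, and precipitation is an inferred cause. Treat the conditions as starting points for chitosan on dog enamel, and let your blanks and controls guide any adjustment.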